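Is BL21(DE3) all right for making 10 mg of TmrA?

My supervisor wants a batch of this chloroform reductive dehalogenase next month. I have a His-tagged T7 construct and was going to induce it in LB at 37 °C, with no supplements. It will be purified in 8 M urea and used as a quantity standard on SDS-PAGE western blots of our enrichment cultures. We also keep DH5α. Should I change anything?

Stay with BL21(DE3). That strain becomes a problem when you need catalytically active TmrA from the cells, folded and carrying cobalamin and its iron-sulfur clusters. For that job you would use a trc construct in DH5α with a B12 uptake helper. Your protein is going into urea and then SDS, so the host only has to provide the polypeptide, and inclusion bodies will serve perfectly well.

Grow the cells in LB with the vector's antibiotic to an OD600 of about 0.6. Add 1 mM IPTG and continue shaking in air for three to four hours at 37 °C. Harvest the cells, lyse them in 8 M urea buffered at pH 8, and spin out the debris. Bind the supernatant to nickel resin, wash, and elute with imidazole, keeping urea in all the buffers. Avoid heating the protein in urea, which promotes carbamylation.

Measure the concentration against a matching buffer blank, freeze single-use aliquots, and load a dilution series beside your enrichment samples on each blot.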